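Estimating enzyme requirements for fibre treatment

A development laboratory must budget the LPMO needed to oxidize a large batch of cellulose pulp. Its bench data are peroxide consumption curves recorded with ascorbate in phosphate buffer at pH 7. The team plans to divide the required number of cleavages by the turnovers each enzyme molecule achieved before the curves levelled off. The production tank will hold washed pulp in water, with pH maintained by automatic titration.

That calculation assumes enzyme lifetime carries over from bench to tank. Phosphate hastens inactivation of some LPMOs during peroxide-driven turnover, so the estimate may call for too much enzyme. It can also slow copper reduction about tenfold, distorting the apparent ascorbate requirement. Initial rates may reveal neither effect.

Record complete curves on the actual pulp in phosphate, MOPS and the tank liquid, matching pH, temperature and peroxide delivery. Tabulate initial rate and total turnover separately. Confirm inactivation by checking that fresh enzyme restarts a stalled reaction that still contains peroxide.

Next vary ascorbate (25–800 µM) and pulp loading independently. Slow reduction lowers output only when re-reduction becomes limiting, which a widening gap between media at low levels suggests. High ascorbate can inflate yields through peroxide generated by released copper.

Calculate moles of enzyme as moles of required cleavages divided by lifetime cleavages per enzyme in the tank liquid, and check treatment time against the rate. MOPS cannot stand in for water, because organic buffers may themselves protect the enzyme, though this is unproven.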